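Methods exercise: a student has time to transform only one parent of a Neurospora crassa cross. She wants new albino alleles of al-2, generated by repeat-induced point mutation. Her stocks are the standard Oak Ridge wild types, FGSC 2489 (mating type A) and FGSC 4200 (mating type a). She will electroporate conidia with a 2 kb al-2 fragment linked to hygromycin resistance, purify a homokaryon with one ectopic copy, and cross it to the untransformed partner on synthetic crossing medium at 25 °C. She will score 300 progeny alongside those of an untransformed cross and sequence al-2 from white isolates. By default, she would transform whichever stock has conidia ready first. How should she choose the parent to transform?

The plan requires a duplication that repeat-induced point mutation (RIP) can recognise, a fertile cross in which it can act, and a visible phenotype. The choice of parent matters only if it affects one of these.

The duplication is provided by the design. A 2 kb identical fragment is comfortably long enough for RIP between unlinked copies, and one ectopic copy plus the resident al-2 gene makes a pair within the same nucleus. Both copies are exposed to mutation, and purifying a homokaryon prevents untransformed nuclei from diluting the yield.

The less obvious assumption is that the two stocks are interchangeable. RIP acts in haploid nuclei after fertilisation but before nuclear fusion, and nuclei of both mating types pass through that stage. The partner therefore needs no duplication of its own. Nor must the transformant be the female, since the fertilising nucleus enters the same tissue and undergoes the same premeiotic divisions. Both Oak Ridge stocks can serve in either role, support RIP and carry functional al-2, so neither has an advantage that this experiment needs.

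Linkage could conceivably matter, because al-2 and mating type are both on linkage group I. They lie far apart on opposite arms, however, and she has no stated need for alleles in a particular mating type.

That leaves yield and identification. About half the progeny, or 150, will inherit al-2 from the transformed parent, whichever it is. Her RIP frequency is unmeasured, but even 5% inactivation among those would give seven or eight albinos. Silencing by the transgene could also produce pale cultures, but that possibility applies to either parent, and sequencing the resident gene will establish which isolates carry new alleles. The untransformed cross covers the spontaneous background.

None of these considerations favours one stock. She should transform whichever has conidia ready first and proceed as planned.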